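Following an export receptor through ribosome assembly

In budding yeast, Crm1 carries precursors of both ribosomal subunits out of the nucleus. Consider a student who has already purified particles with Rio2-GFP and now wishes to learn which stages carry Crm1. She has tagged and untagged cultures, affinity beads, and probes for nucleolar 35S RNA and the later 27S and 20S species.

Changing to this bait calls for changing the buffer. Tris/acetate/magnesium/Triton mixtures preserve assembly factor associations, yet can leave Crm1 without any of these RNAs. To recover all three without added Ran, bind and wash in 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and 0.2% NP-40, adding protease and RNase inhibitors. Replacing Triton alone may be insufficient. Evidence remains limited, so test both formulations on one extract, treating 20S and 27S as positive controls.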